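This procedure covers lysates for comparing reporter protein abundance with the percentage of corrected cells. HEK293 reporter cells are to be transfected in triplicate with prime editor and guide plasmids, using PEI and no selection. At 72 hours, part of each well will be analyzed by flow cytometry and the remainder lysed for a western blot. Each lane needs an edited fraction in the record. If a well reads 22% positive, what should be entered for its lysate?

Enter 22%. A 72-hour reading misleads when transiently transfected HEK293 reporter cells are grown on without selection. Their edited fraction then drops considerably, especially after PEI, even though the edit is permanent and sorted, recovered cells grow normally. Here the cells are measured and lysed together, so the reading describes the material on the gel.

1. **Transfect all wells with the usual PEI protocol, and keep an untransfected control.** Uniform handling makes the wells comparable, and the control defines background for both assays.
2. **Collect every well at 72 hours.** Constructs should be compared at the same time after transfection.
3. **Make one evenly mixed suspension per well, then divide it.** This ensures that the cytometry sample represents the cells to be lysed.
4. **Wash and lyse the blot portion promptly.** Lysis ends growth, so unedited cells have no opportunity to overtake edited ones.
5. **Run the other portion in the same session.** Gate on live, single cells, set the positive threshold from the control, and divide positive events by all gated events. This gives the edited fraction at harvest.
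6. **Record each fraction against its own lysate, with the reagent and collection time.** Apply no adjustment for later loss, since there is no later culture.
7. **Load equal amounts of total protein, and report the mean and spread of the triplicates.** Band intensities can then be compared fairly with the measured fractions.

A project that passages the cells before use needs a different procedure. It should measure again on its own harvest day and reduce the loss with Lipofectamine LTX, FuGENE 6 or TransIT-LT1. It can also use an integrated, selectable editor driven by CAG instead of CMV, checking expression first if editing is low.

For this endpoint blot, proceed with PEI and use the 72-hour percentage as measured.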